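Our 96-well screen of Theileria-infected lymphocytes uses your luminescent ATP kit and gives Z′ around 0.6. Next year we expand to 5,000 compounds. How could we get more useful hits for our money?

I'd put the money into a parasite readout, library choice and counterscreening, since a Z′ of 0.6 is already good. The ATP signal comes mostly from the host cell, so ordinary cytotoxic compounds score as hits, while those that deplete the parasite without slowing its host are missed.

How common the latter are is unknown, so pilot imaging on a few whole plates, regardless of ATP result. Stain with DAPI and a parasite marker, count parasite nuclei per cell in at least 50 cells, and call hits three standard deviations below DMSO. If affordable, make this your primary screen. Otherwise, record ATP negatives as "antiparasitic activity not determined".

Favour compounds with known activity against Plasmodium or other apicomplexans, plus repurposing sets, and ask Medicines for Malaria Venture which free collections are available. Screen once at around 2 µM for 72 h, with DMSO and buparvaquone on every plate. Retest the best 1 to 2%, then run dose responses alongside uninfected cells, such as BL20 or stimulated bovine lymphocytes. Keep those with at least tenfold selectivity for the parasite and confirm them from fresh powder.

Moving to 384 wells cuts about 63 plates to 16 and reagent use roughly fourfold. Titrate from 1,000 to 5,000 cells in 25 to 40 µl, checking edge effects and that Z′ stays above 0.5. Without a reliable dispenser, half-area 96-well plates are easier. If reagent cost dominates, pilot resazurin for viability, though it shares ATP's blind spot.

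Finally, count schizont nuclei in cells treated with your hits at 24 and 48 h. Parasite loss before or without host death is your best sign of a useful compound.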